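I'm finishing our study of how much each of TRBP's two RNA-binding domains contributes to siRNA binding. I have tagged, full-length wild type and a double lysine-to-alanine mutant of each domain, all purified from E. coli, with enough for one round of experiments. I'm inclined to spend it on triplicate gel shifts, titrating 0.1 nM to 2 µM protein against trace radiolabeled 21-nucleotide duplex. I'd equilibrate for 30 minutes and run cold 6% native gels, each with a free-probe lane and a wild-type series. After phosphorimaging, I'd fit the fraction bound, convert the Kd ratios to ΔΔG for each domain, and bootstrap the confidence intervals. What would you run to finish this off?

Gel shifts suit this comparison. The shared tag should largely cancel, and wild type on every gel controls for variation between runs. Before turning a ratio into an energy, though, I would ask whether the mutation could change the kind of complex that forms. Counting everything shifted as bound treats one protein on a duplex the same as four, yet those reactions have different free energies for reasons beyond one domain's RNA contacts.

Here limited experimental evidence on TRBP supplies something that principles cannot. Disabling either domain this way tends to produce a single, unusually slow complex whose apparent mass climbs with protein concentration. Multimerization is the suggested explanation, and it could bias the apparent affinity in either direction.

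I would divide your batch between the gel shifts and analytical gel filtration, even at the cost of a replicate. Size each variant with siRNA at three concentrations between roughly 0.1 and 2 µM, using free duplex and free protein as references. Steady peaks of matching stoichiometry would justify ΔΔG for those complexes. A larger or drifting mutant peak means reporting only its apparent Kd alongside its size.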